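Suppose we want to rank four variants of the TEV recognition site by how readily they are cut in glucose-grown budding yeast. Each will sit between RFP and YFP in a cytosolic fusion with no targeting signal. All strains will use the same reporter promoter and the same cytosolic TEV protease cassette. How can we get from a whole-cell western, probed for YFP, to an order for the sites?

Most people would compare the fraction cleaved, and here that is correct. Doubt arises when cleavage competes with peroxisomal import, where fast and slow tags can look equally cut, on the limited basis of one reporter's unquantified blot. These fusions have no targeting signal, so every molecule remains available to the protease and location has nothing to add.

Let U be intact reporter and C the cleaved YFP fragment. Cutting produces C at rate kU, where k is the effective cleavage constant. Growth and degradation remove it at rate dC. During steady growth, kU = dC, so C/U = k/d.

Each species carries one YFP, so their band signals give the cleaved fraction, f = C/(C + U) = k/(k + d). With matched growth and fragment stability, a greater f therefore means faster cutting.

Harvest replicate log-phase cultures, quench with alkali and boiling, and measure unsaturated bands. Include no-protease controls, and choose a protease level that gives partial cleavage. Then rank the four sites by f, straight from the blot.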